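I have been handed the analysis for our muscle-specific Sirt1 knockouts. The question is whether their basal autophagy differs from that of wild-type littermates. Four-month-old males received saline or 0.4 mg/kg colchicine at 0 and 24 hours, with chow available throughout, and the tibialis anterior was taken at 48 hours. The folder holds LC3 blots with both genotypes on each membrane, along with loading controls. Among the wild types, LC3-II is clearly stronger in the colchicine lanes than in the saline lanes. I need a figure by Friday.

LC3-II is continually made and destroyed, so it reports flux through the amount that builds up when clearance is blocked. Colchicine at 0.4 mg/kg/day usually produces that buildup in fed muscle, but laboratories have had mixed results, and each colony needs checking. If our fed wild types had shown no rise, a real genotype difference could be hidden. I would then call basal flux unresolved and seek approval for groups fasted during treatment. More drug would be no remedy, since 0.6 mg/kg can kill.

Our wild types, however, had food throughout and clearly accumulated LC3-II. The positive control has worked, and nobody is asking about induced flux, so I have no reason to fast any animals.

I will do the ordinary analysis. I will normalize each band to its loading control, subtract the saline mean from the colchicine mean within each genotype, and test the genotype-by-colchicine interaction. Friday's figure will show the individual mice and the estimated difference in basal flux with its confidence interval.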